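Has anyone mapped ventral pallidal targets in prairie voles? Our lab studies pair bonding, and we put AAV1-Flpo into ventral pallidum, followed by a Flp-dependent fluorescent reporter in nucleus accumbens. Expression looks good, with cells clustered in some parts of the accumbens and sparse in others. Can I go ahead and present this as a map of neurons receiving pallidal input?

First establish which way the virus went. Accumbens neurons project heavily to ventral pallidum, where their axons can take up AAV1.

That needn't sink your experiment. In the rat external globus pallidus, AAV1-Flpo at 7 × 10^12 vg/mL seems to switch on a striatal reporter mostly in recipient cells, even with a massive projection running back. Reports from different labs conflict, though, so voles need their own controls.

Label pallidal terminals anterogradely in one group. In another, inject 5% FluoroGold at your pallidal site and allow at least four days. Then find an independently stained boundary across which those patterns differ. In rat dorsal striatum, terminals prefer matrix to striosomes while backfilled cells show no preference, but your boundary may be different.

Call the terminal-rich zone A and the terminal-poor zone B. Count equal adjacent areas within the reporter's spread and calculate A/(A + B) for each label and animal. Check that a constitutive reporter with the same capsid reaches both zones.

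Reporter cells tracking FluoroGold suggest retrograde uptake. A strong shift toward the terminals supports calling them putative recipients. If both controls share a distribution, this test cannot decide, and demonstrating input to any particular cell still takes optogenetic recording.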